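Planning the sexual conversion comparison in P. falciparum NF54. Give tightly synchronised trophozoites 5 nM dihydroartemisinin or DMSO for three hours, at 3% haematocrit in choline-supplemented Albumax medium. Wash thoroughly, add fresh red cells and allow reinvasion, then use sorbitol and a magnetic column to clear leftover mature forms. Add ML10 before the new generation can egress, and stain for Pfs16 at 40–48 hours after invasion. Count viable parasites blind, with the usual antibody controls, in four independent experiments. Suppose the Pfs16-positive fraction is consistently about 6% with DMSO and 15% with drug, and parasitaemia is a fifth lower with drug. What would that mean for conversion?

A larger Pfs16-positive fraction could come from more sexual parasites or merely fewer asexual ones, and dihydroartemisinin does kill. Starting from 100 control parasites, I have six positives. If the missing fifth were entirely asexual, I would have six among 80, or 7.5%. The supposed result is twelve among 80. Selective killing would need to remove about 60% of the population to reach 15%, so the loss I am imagining is far too small.

Could the extra positives be older gametocytes that survived treatment? They tolerate sorbitol, but the magnet removes pigmented forms. A few very young ones might slip through, yet both arms come from the same starting culture, so their enrichment is bound by the same arithmetic. Carryover cannot plausibly double their absolute number.

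Timing also deserves a thought, because the drug can slow development. However, Pfs16 should be detectable well before 40 to 48 hours, and any lagging sexual parasites would tend to score negative, shrinking the effect. Faster control schizonts could otherwise burst and dilute their gametocytes with new rings, but ML10 blocks egress and keeps the count within one generation. Drug-damaged remnants are an unlikely source of false positives, since I am scoring viable progeny of the exposed cells, blind and with antibody controls.

That leaves the medium. Choline depletion can itself promote commitment, but both arms are supplemented and handled alike, and the treated culture, with fewer parasites, should if anything consume less. The supplement also holds baseline conversion down, leaving room for an increase to show.

I would read this as a real increase in sexual conversion after the trophozoite pulse, about two and a half times the control rate among viable progeny, and about twice as many early sexual parasites after allowing for the lower parasitaemia. With four independent experiments agreeing, I would be confident of that for NF54 at this dose and stage, and I will run the comparison as planned.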